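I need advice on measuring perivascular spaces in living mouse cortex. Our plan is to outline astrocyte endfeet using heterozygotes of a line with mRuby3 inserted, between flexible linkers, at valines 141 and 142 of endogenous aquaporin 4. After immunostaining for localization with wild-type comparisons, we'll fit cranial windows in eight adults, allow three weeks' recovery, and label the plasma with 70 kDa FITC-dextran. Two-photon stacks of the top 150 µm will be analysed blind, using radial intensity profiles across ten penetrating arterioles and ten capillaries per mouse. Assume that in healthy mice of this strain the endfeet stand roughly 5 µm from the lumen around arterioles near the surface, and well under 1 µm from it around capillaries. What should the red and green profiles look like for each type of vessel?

An endfoot in these mice has lived with tagged aquaporin 4 throughout development, so I would first ask whether it handles water normally. The insertion lies in an extracellular loop and could affect folding or packing into arrays, including in tetramers shared with untagged subunits. To change your profiles, though, it would have to mislocalise the label or shift the endfeet by micrometres. Heterozygotes retain a normal allele, even complete loss of aquaporin 4 leaves gross brain structure largely intact, and your immunostaining checks localisation. A large distortion is unlikely, although this would not establish normal water permeability.

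The vessel's state during imaging also matters. Three weeks allows most surgical swelling to settle, but anaesthesia, cooling or arousal can change arteriolar diameter within seconds to minutes. Dilation could narrow the gap by roughly a micrometre or two, which would alter the number without erasing the contrast with capillaries. Keep the animal warm and its state consistent, and acquire both channels together while the dextran is still confined to plasma.

Finally, lateral resolution will be roughly 0.5 µm and axial resolution a few micrometres. That easily resolves a 5 µm separation, but will not reliably resolve the capillary gap.

Across a penetrating arteriole near the surface, expect a central green plateau, a dark band on each side, and then a red peak about 5 µm beyond each green edge. In cross-section, this is a red ring standing clear of a green disc, sometimes asymmetrically. The dark band includes endothelium and smooth muscle, so report it as lumen-to-endfoot distance, which exceeds the fluid space's width. Across a capillary, expect a narrow green core with red peaks hugging and partly overlapping its edges, with no distinct dark band. That means the gap is below your resolution, not necessarily absent.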